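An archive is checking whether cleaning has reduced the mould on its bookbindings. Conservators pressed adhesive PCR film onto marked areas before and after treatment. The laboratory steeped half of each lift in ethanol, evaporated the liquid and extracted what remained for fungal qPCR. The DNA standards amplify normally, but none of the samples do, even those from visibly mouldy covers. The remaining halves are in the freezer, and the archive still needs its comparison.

**Likely cause**

Suspect the ethanol step first. Extracting the dried residue of an ethanol or acetone soak can lose all detectable signal, so these negatives say nothing about cleaning. Longer soaking is unlikely to help. It is not known whether spores remain stuck, residue goes missing during transfer or dissolved glue upsets purification.

**Remedy**

Put the lift itself through bead-beating, after rehearsing on spare film.

1. Spike and beat an unused piece, then examine it. The adhesive must remain intact. Bio-Rad Microseal 'B' is suitable, but carbon tape sheds clumps and can yield no signal.
2. Trim the lift to 3 × 1 cm. Bend it until just the edges meet, leaving the sticky surface accessible to beads.
3. Add it to a PowerSoil Pro bead tube containing 800 µL of lysis buffer.
4. Run three 45-second cycles at 4.5 m/s, separated by 15-second rests, and chill on ice. Repeat the set and chill again.
5. Complete the purification, eluting in about 36 µL.

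**Confirming the fix**

Let tenfold dilutions of mould spores dry on clean film overnight. Extract these, matching aliquots pipetted straight into bead tubes, unspiked film and reagent blanks.

From the standard curve Cq = m × log10(copies) + b, calculate efficiency as 10^(−1/m) − 1 and total copies as 10^((Cq − b)/m) × elution volume / template volume. Dividing the film total by the pipetted total should give roughly one. Use the smallest load that amplifies reliably as the detection limit.

Evidence for this recovery is limited and does not cover leather dust or binding dyes, so also spike a lift from a clean, comparable cover. Then compare copies per square centimetre before and after cleaning, using several lifts because mould is unevenly distributed.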